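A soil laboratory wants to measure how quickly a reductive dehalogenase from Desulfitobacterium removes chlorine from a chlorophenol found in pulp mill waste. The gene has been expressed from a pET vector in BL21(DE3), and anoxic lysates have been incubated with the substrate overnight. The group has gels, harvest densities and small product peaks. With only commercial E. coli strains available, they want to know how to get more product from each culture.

Product comes only from folded enzyme carrying cobalamin and two [4Fe-4S] clusters. Approximately, then:

product per cell = enzyme per cell × fraction assembled × turnover rate × time.

T7 expression pushes the first factor, but the second can be tiny. Optimize their product by recloning under trc and expressing in DH5α. This can beat BL21(DE3) severalfold even with native B12 uptake, possibly because assembly keeps up with slower synthesis.

Assembly also requires imported cobalamin. Supply 1 µM hydroxocobalamin and add btuCEDFB on high-copy pRSFDuet. Although DH5α has no polymerase for its T7 promoters, this helper can roughly double cobalt loading and activity. Background transcription is a plausible, untested explanation.

At OD600 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Assay anoxically with titanium(III) citrate and methyl viologen, then divide product by the amount of cells used.

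Evidence for this host preference is narrow, so check your chlorophenol enzyme with identical plasmids in both strains, and test the helper against its empty vector.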